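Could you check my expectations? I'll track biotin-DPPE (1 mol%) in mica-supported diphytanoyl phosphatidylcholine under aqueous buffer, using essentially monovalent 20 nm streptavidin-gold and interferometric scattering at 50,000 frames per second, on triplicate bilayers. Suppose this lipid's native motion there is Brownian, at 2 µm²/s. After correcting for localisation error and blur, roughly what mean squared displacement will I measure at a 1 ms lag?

Interferometric scattering follows the gold, which with a single attachment moves with one lipid. The particle is vastly heavier than that lipid, but mass does not set a diffusion coefficient. Its momentum relaxes in under a nanosecond or so, leaving viscous drag as the only load that matters over a millisecond.

Drag scales as 1/D, and the contributions approximately add. A streptavidin-coated 20 nm particle alone in water would diffuse at roughly 15–20 µm²/s, compared with your lipid's 2 µm²/s. The much more viscous membrane therefore dominates, and the gold adds roughly a tenth to the friction, somewhat more close to the surface. That is a small shift, and the motion stays Brownian.

In two dimensions, MSD = 4Dt = 4 × 2 µm²/s × 0.001 s, so expect roughly 0.008 µm², or perhaps nearer 0.007 µm² with the label's drag. That corresponds to a root mean square displacement of about 85–90 nm over your 50-frame lag, on a corrected MSD plot that rises linearly from the origin.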